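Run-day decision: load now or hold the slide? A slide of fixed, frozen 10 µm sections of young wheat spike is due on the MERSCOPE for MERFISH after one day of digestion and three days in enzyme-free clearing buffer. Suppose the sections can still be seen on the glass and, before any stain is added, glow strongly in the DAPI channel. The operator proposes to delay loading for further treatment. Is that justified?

Yes. A delay would be needless if visibility were the only complaint, because these wheat sections stay visible after days of clearing and still give good MERFISH data. This slide, however, also glows before staining. That is high autofluorescence, which lowers the contrast of single-molecule signals.

Photobleach for another 3 hours, then look again at the same settings. The light is aimed at the background, so expect the tissue to remain visible. Afterward, stain with DAPI and PolyT, confirm that the nuclei are stained, and load.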